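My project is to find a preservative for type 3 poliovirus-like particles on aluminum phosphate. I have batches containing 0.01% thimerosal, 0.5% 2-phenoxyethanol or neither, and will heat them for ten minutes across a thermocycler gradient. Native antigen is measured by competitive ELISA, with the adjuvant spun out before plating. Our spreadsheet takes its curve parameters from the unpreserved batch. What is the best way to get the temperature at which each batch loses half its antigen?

Change the spreadsheet so that each batch supplies its own parameters. Dissolved thimerosal reaches the coated wells and can give a lower ceiling and a different slope, with damage to the coating or antibody the suspected cause. Forcing the unpreserved shape onto those wells could credit them with antigen they do not contain.

1. Hold back part of every batch at 4 °C, with its preservative already added.
2. Assay that control alongside the gradient samples at matching dilutions.
3. Fit it to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal antigen concentration.
4. For that batch's heated samples, let only EC50 vary, and verify that the curves follow the points.
5. Plot 100 × control EC50/heated EC50 against temperature and find the 50% crossing.

Complete all three batches in one run, since the crossing can move by a few degrees from day to day. Thimerosal may truly lower it by several degrees, and this design will still detect that. However, matching conceals any immediate damage on adding preservative. Keep the unpreserved arm for comparison, and run antigen-free placebo dilutions to see what each preservative does to the assay itself.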